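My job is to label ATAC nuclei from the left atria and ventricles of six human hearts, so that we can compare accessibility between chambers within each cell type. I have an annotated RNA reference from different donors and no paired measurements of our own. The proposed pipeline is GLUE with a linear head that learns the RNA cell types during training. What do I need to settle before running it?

The head is the main thing to change. It looks like free information, but a cross-entropy loss on RNA labels makes GLUE less accurate on ATAC cells. Most deep integration methods get no clear benefit from it, and about half become more confident about types missing from the reference. I would keep it for scDML, which gains a lot, but we aren't using that.

First, I'll train GLUE with the label loss at zero. If good paired heart data become available, I'll use Bridge or GLUE's paired mode, still without the head.

Second, I'll fit a k-nearest-neighbor classifier, with k = 30, to the embedded RNA cells and predict the ATAC labels.

Third, I'll ask whether the reference could lack a population from either chamber. Even unsupervised GLUE copes badly with that. Running scGCN beforehand and hand-annotating nuclei with diffuse, low-confidence predictions might help.

Fourth, if we still want the head, I'll test it on an independently annotated heart ATAC dataset. I'll run weights of 0, 0.01, 0.1 and 1 with five seeds each, always using the same neighbor classifier. I'll score held-out donors by balanced accuracy, which is the fraction correctly labeled within each type, averaged across types.

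Fifth, for any weight that wins, I'll drop one type from the RNA reference, retrain, and see whether its ATAC nuclei get wrong labels more confidently than at zero.

Is going unsupervised sure to give me good labels? No. On shared types it is better or not detectably worse for nearly all methods, but difficult datasets defeat even the best method, and whether a tuned weight could do better is an open question. I'll inspect marker accessibility before comparing chambers.

I'm going ahead at zero. The head comes back only if its gain exceeds the spread between seeds and the confidence check is acceptable.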